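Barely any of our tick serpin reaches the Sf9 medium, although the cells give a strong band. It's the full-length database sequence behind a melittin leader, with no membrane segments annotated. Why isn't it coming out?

My first suspicion is that the full-length sequence still includes its own signal peptide, which often isn't annotated as a membrane segment. Behind melittin, it could remain as an uncleaved hydrophobic anchor holding the serpin in the ER.

I'd work through these in order:

1. Run the native sequence alone through SignalP. If it has a signal peptide, usually about 20 residues, fuse melittin directly to the mature protein. If not, check that the entry is complete. It may be an intracellular serpin, best expressed without a leader.
2. Check for misfolding by lysing cells in 1% Triton X-100 and spinning. Mostly insoluble protein suggests aggregation, to which serpins are prone. Try 21 to 24 °C, a weaker or earlier promoter, or High Five cells. With baculovirus, sample at 48, 72 and 96 hours, as secretion deteriorates late in infection.
3. Make sure dilution isn't misleading you. Concentrate the medium and load the same proportion of the culture as for the cells.

When recloning, put the tag just after the leader cleavage site, since the serpin C-terminus packs into the fold. If secretion stays poor, many mature tick serpins express well in E. coli at 16 to 18 °C.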